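Can a drug move a measurement without moving the thing I mean to measure? Today's reading offered two cases.

Recovery of the enzyme ACAT from an inhibitor is often followed by how fast cells attach labelled fatty acid to cholesterol. But cholesterol piles up near the enzyme during inhibition. Washing out the drug releases a burst of product, which overstates recovery.

In the other, gene-activating cofactors are destroyed to see whether an introduced protein needs them to bind chromosomes. The treatment can also raise that protein's production, possibly hiding weaker binding. Each drug has a second route to the final number.

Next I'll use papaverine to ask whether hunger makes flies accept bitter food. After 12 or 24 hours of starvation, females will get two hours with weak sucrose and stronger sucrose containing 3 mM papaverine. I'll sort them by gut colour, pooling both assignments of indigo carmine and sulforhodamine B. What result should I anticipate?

Ester formation depends on available cholesterol, binding signal on protein abundance, and my count on dye staying visible. Papaverine has its own second route here, since it makes indigo carmine harder to see over time. Nobody knows why, and I couldn't have deduced the direction from my reading, where the signals err upward.

On plates with blue papaverine, flies accepting only bitter food may look unfed, and those eating both may look like strict avoiders. I'd expect exaggerated avoidance and understated feeding, concealing some of the acceptance I'm looking for. Pooling merely halves the error.

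I have no correction factor, and nothing to titrate as one would that protein. So I'll abandon the swap. In both hunger groups, papaverine food gets sulforhodamine B at 0.5 mg/mL, and plain sucrose gets indigo carmine at 0.25 mg/mL. I'll alternate positions, and check each group's dye preference separately, using identical sucrose in the two colours.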